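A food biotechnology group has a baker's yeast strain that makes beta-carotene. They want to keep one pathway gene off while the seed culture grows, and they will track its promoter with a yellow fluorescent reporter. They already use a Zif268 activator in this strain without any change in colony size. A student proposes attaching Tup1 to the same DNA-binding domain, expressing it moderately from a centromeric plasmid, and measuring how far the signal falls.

Question 1. Does the activator's good growth show that the proposal will work?

No. Zif268 joined to Tup1 or the Sin3 C-terminus can block the formation of pickable colonies, even with moderate expression. Its nine-base site has dozens of chance genomic matches, and silencing just one essential gene could halt growth. This mechanism is likely but has not been mapped.

Question 2. What should the student build?

The student should join TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order, under the HAC1 promoter. Both the pathway promoter and its reporter copy need four tet operators. TetR recognises a 19-base operator, and its corepressor fusions allow normal colony growth.

Question 3. How should the group check the switch?

Because the growth evidence is thin, they should first confirm that the production strain forms colonies within two or three days. They should then compare single-cell fluorescence with that of the operator-bearing promoter without repressor, and verify that 50 µM tetracycline restores expression throughout the population.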